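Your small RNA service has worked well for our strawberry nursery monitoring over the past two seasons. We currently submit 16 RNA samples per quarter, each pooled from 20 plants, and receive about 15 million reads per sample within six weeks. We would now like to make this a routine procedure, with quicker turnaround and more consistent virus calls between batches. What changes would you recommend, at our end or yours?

The biggest gains should come from booking sequencing dates in advance and fixing the controls and calling rules. We would keep about 15 million reads and 20 plants per pool, since both have served you well.

1. Let's agree on quarterly submission dates and aim for three to four weeks, subject to confirming run capacity. A dedicated small run could be faster, at a higher cost per sample.

2. At your end, pool equal weights of young, fully expanded leaves, and freeze a spare from each plant for tracing positives. Favour cool weather where possible, as titres often fall in summer.

3. Keep to one extraction method that retains small RNAs and handles strawberry polyphenols, such as CTAB with alcohol precipitation. Aim to send 1 microgram on dry ice.

4. Include a healthy control and a known positive diluted one in twenty with healthy leaf. Aliquot a large stock so that drift between batches is visible.

5. At our end, we should fix the library kit, use unique dual indexes and version the pipeline and database. Reanalysing your two seasons would let us set read and coverage thresholds for positive, inconclusive and not detected calls.

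6. Confirm new or borderline findings by RT-qPCR before destroying stock. That also gives answers within days for urgent lots. Some infections yield too little viral small RNA to detect even when the diluted control passes. How often this happens in strawberry is uncertain, so check one batch's negative pools by RT-qPCR for your priority viruses, and keep that test for any that sequencing misses.

A good first step is to add the controls and two repeat samples to your next submission.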